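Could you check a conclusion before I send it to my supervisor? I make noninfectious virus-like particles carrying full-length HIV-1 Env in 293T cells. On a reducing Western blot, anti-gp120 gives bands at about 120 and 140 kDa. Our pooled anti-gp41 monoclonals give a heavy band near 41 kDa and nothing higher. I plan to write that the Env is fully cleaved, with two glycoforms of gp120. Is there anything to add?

Hold that sentence, because your upper band is probably uncleaved gp160. Precursor can run near 140 kDa, and pooled antibodies can miss it while staining free gp41 heavily. So far you have shown only that some Env is cleaved.

The priority is a parallel blot with 2F5 at 2 µg/ml. It recognizes the membrane-proximal external region (MPER) of gp41, so confirm that your strain has its epitope. Include known gp160 and Env-free particles. Specific staining of the upper band alone, however faint, supports precursor. A blank means nothing unless a comparable amount of control gp160 shows up.

Next, digest denatured, reduced particles completely with PNGase F and probe with anti-gp120. Glycoforms should merge near 60 kDa, whereas precursor adds a product near 90 kDa. Preferential binding of the lectin GNA to the upper band adds support.

If these agree, report a mixture and estimate cleavage as lower/(lower + upper) from unsaturated, background-subtracted anti-gp120 signals. Evidence for this antibody blind spot is limited, so your own controls matter.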